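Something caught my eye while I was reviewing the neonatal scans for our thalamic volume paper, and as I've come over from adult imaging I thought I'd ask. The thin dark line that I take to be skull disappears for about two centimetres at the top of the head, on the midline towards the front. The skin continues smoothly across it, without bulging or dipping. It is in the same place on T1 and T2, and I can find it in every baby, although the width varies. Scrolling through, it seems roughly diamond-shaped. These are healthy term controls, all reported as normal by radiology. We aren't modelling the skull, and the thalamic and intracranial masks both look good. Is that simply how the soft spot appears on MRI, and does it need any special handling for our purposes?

Yes, that is the anterior fontanelle, and it needs no special handling for your paper. A diamond-shaped gap of about two centimetres on the midline, where the frontal and parietal bones meet, is just what you would expect at term, and its width varies considerably between healthy babies.

The dark line is bone, which gives very little signal on either T1 or T2. At the fontanelle there is only a thin fibrous membrane between the scalp and the coverings of the brain, so the line seems to stop while the skin carries on. You may also notice narrower breaks along the sutures, and a smaller posterior fontanelle towards the back.

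The thalami are far from the gap. The only plausible route to your results would be an intracranial mask leaking into the scalp there and slightly inflating the volume you use to adjust for head size. Your masks look good, so you have already covered that and can carry on with the analysis as planned.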